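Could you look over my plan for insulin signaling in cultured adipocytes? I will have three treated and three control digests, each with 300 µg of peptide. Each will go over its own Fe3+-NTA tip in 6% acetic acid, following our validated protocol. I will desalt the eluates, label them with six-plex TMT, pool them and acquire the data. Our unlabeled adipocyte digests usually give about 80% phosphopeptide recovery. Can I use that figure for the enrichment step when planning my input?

Your peptides will still be unlabeled when they reach the tips, so the 80% figure describes the kind of material you will be loading. You can use it.

The order matters because phosphopeptides that already carry TMT can pass through Fe3+-NTA, and they tend to pass through TiO2 as well. Someone who labels and pools before enriching needs to measure recovery with labeled material, since a clean eluate and normal reporter ratios can hide the loss. In your workflow, the resin has finished its job before any tag or labeling reagent is added. You have no reason to run a labeled recovery pilot or change the loading buffer.

Enrich the six digests in parallel, with matched amounts, volumes and timing, because differences in handling before pooling will carry into the ratios. Desalt each eluate, dissolve it in your labeling buffer and confirm the pH. Label, check labeling efficiency, quench and pool as you normally would. Keep the 6% acetic acid load, and budget the enrichment at your established recovery.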